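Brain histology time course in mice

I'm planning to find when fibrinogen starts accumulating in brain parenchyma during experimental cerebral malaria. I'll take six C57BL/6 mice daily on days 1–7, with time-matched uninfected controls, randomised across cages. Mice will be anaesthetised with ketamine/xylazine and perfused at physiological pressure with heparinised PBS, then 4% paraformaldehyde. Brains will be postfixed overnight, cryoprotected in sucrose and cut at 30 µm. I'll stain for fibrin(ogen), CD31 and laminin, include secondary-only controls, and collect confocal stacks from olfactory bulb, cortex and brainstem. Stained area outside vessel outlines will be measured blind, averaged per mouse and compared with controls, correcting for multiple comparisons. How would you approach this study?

Fibrinogen circulates at roughly 2–3 mg/mL and is nearly absent from healthy parenchyma, so retained plasma could outweigh an early leak. Obstructed vessels in infected mice may also perfuse poorly. However, the measurement excludes vessel outlines in confocal stacks, and laminin should preserve those outlines where CD31 weakens. Trapped intravascular material is therefore unlikely to be mistaken for widespread leakage.

Perfusion could conceivably create or erase the signal. Physiological pressure limits rupture, and a protein of about 340 kDa diffuses only roughly tens of micrometres through tissue during a few minutes of flushing. Little should escape back through small vascular defects, and heparin does not dissolve deposited fibrin. Antibodies should adequately penetrate 30 µm sections under ordinary permeabilised staining. Leaked mouse immunoglobulin could bind secondary antibodies, but the secondary-only controls address that.

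Inflammation may raise plasma fibrinogen roughly two- to threefold. With an intact barrier, that multiplies a very small parenchymal amount, and any resulting increase would still count as accumulation.

The tightest comparison is between the sampling schedule and the disease. Assuming the usual Plasmodium berghei ANKA infection, neurological signs typically appear around days 6–8 and can progress within hours. Some mice assigned to day 7 may reach humane endpoints first, so that group could understate the final burden. However, leakage should begin before or alongside those signs, and the question concerns onset. Daily sampling from day 1 should bracket it to about a day, while including the olfactory bulb and brainstem improves the chance of catching early focal lesions.

Go ahead as planned. It is reasonably likely that this design will identify the first day of detectable extravascular fibrin(ogen) in each region, with a modest remaining risk that sparse leaks begin somewhat earlier than staining can reveal.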